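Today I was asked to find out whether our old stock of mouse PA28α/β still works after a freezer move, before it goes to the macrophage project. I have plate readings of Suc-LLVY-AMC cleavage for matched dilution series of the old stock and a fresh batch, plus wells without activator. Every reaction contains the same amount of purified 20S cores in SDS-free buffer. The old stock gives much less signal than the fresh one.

Can I trust fluorescence here? I would hesitate with macrophage gradients, where PA28 or LMP7 can vanish without a telling change in cleavage. Experience differs among labs, so there I would blot for both and test knockouts myself.

These wells, though, hold purified cores, which PA28 stimulates strongly, and no other activator is present. The straightforward reading applies. I will subtract blanks, divide each rate by the cores-only rate and compare the two titrations. Provided the fresh batch stimulates well and replicates agree, I will report that the old stock has lost potency.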